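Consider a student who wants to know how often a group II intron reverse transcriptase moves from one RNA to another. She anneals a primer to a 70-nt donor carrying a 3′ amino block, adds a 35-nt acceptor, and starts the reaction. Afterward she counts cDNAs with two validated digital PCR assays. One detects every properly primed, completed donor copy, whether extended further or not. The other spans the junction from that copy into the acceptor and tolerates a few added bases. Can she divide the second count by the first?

A cDNA's length does not tell you which templates were copied. The enzyme can jump to the end or interior of another donor, even a blocked one, and free primer can apparently start at template ends. So when you measure switching by band size, you need sequencing to find the share containing acceptor. But look at her readout. Her junction assay responds only when donor sequence continues into acceptor, so those side products cannot enter her numerator. She can divide as planned and multiply by 100 to get percent switched.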